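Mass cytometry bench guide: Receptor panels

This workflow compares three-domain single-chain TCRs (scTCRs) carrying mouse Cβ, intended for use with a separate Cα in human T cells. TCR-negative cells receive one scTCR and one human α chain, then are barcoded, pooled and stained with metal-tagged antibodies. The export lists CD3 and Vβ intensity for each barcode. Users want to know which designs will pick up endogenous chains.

No barcode contains a competing partner. Almost any unopposed α carries an scTCR to the surface, whichever instrument detects it.

1. Add barcodes for scTCR alone, with Cα, and with α plus a nonparental full-length β from another Vβ family. This β occupies α as it would in T cells. Vary α, because chains compete unequally.
2. Include α plus Cα, with and without β, to see whether intended multimer binding survives.
3. Duplicate the panel with a CDR3α mutant that expresses with Cα but cannot bind multimer. Recovery of binding with parental α identifies Vα replacement.
4. Subtract the scTCR-alone signal from its Vβ intensities, then divide the α-plus-β value by the Cα value. Ignore CD3, which also reports ordinary receptors. This ratio is unvalidated, so rank against replicate scatter.
5. Count only mispairing that withstands competition against a design. Evidence is limited, so check in primary T cells, comparing mutant plus parental α with mutant plus Cα.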